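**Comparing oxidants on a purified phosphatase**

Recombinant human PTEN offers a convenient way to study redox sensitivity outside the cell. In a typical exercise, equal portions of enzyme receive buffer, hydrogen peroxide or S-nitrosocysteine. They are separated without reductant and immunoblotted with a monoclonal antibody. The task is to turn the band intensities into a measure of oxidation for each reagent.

S-nitrosocysteine can leave oxidized PTEN barely visible to the antibody, so oxidized/(oxidized + reduced) may read low even when peroxide behaves normally. Measure disappearance instead. With R as the reduced band divided by total-protein stain, percent loss is 100 × (1 − R_treated/R_buffer).

Divide each denatured sample among vehicle, 20 mM DTT and 20 mM ascorbate for 30 minutes at 25°C in darkness. Restoration by DTT alone supports a disulfide, provided the ascorbate reduces a known S-nitrosothiol. Because the evidence comes from one antibody in rat cells, purified enzyme needs this check.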